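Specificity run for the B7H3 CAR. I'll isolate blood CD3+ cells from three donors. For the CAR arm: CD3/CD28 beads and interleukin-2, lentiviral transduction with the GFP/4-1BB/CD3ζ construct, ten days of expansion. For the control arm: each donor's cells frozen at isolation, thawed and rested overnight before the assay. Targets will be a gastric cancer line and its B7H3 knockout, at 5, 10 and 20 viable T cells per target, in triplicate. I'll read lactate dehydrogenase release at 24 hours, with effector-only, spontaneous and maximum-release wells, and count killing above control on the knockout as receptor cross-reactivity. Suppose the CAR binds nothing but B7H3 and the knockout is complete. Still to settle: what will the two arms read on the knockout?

With no B7H3 on the target, the CAR has nothing to bind, so any lysis depends on the state of the T cells. Transduction could shift the CD4/CD8 balance or differentiation somewhat, but the much larger difference between these arms is activation. Ten days of expansion with beads and interleukin-2 produces blasts loaded with perforin and granzymes, able to kill tumour lines through NKG2D, death ligands and some alloreactivity. The thawed controls are mostly resting cells, and 24 hours is too short for them to develop comparable killing.

At 5 to 20 effectors per target, that background can be substantial. Effector-only wells correct for lactate dehydrogenase leaking from the T cells, but cannot subtract real killing of targets. My rule would therefore score ordinary activated T-cell killing as cross-reactivity.

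The control needs to be each donor's cells stimulated and expanded in parallel, ideally transduced with a matched CAR of irrelevant specificity, which also covers vector effects and some tonic signalling. Mock-transduced, expanded cells are the minimum. Specificity would then appear as similar killing of the knockout by both arms, with extra CAR killing of the parental line.

As currently planned, the thawed controls should read near zero on the knockout, and the CAR arm will very likely read higher, rising with effector ratio and varying by donor, even though the receptor is perfectly specific.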